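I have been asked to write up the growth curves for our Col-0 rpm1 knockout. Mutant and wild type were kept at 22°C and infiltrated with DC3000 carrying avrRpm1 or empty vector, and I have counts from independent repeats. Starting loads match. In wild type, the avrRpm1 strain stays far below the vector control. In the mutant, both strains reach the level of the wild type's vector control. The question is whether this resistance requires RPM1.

Counts like these arise when a receptor detects an effector and restricts bacterial growth, and nothing takes over once the receptor is gone. I would worry about the chamber setting if the mutant had kept its resistance. That can happen to Columbia rps4 plants at 22°C, where SNC1 and other defenses compensate, even though the same plants can be fully susceptible at 24°C. Reports of that shift vary between labs, so anyone with a resistant knockout should check both temperatures locally.

My mutant, however, lets the effector strain grow as well as the vector control. There is no leftover protection for warming to remove. Wild type resists, so the assay worked, and the matching vector counts give no sign of altered basal defense.

I will do the ordinary analysis. For each genotype, protection is the mean log10 vector count minus the mean log10 avrRpm1 count. I will give the difference between genotypes with its confidence interval and write that RPM1 is required for this resistance in Col-0 at 22°C. No warmer run is needed.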